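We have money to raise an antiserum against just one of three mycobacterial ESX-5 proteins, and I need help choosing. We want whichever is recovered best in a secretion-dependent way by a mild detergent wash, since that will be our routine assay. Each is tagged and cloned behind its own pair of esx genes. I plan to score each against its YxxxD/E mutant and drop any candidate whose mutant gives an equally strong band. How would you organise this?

That rule could discard your best candidate. In Mycobacterium marinum, an ESX-5 substrate with its own esx pair can vanish from the medium after a motif mutation and still come off in Genapol. Removing the pair leaves it detectable only in the cells. This is established for a single substrate, so treat release and extractability separately for each of yours.

Make a pair deletion for every candidate and grow it beside its parent. Precipitate the medium with TCA. Rotate the intact cells for 30 minutes at room temperature in PBS with 0.5% Genapol X-080, then spin them out. Blot cells, medium and extract together, probing the tag, GroEL to reveal lysis, and PE_PGRS to show that secretion and extraction worked. Include dilutions of each parent so that poor expression cannot pass for a clean control.

You want an empty deletion extract where the parent, at an equal cellular level, gives a band. For a deletion that retains a band or expresses too weakly, the next things to try are an ESX-5 mutant and staining of intact bacteria. Order the antiserum against the candidate with the strongest extract signal, relative to its cellular level, over an empty control.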